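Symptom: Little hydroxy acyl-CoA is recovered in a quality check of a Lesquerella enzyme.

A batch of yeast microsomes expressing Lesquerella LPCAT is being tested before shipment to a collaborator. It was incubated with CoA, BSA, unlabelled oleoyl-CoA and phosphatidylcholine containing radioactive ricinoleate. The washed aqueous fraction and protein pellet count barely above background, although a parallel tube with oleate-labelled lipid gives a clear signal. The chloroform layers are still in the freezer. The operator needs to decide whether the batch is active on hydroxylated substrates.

The weak tube is the one in which ricinoleoyl-CoA had to survive among yeast membranes. Their thioesterases hydrolyse it about five times faster than oleoyl-CoA even before albumin is considered, and BSA shields only the oleoyl ester well. Unlabelled oleoyl-CoA does not rescue it. An active batch therefore leaves nearly all its product in the chloroform as free ricinoleic acid.

Remedy: Run the stored chloroform layers on a thin-layer plate and count the free fatty acid bands. Process empty-vector reactions identically, then calculate for each substrate:

Transfer = (acyl-CoA dpm + free acid dpm − empty-vector dpm in both fractions) / specific radioactivity.

Confirmation: Phospholipases can also liberate the acid, so repeat the reaction with the CoA scavenger dithionitrobenzoic acid (DTNB) in excess over free thiols. Both products should fall to traces if release requires CoA. Leaving out CoA only halves release, because thioesterases regenerate it from the added oleoyl-CoA.

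Decision: Accept the batch as active if total release exceeds the empty-vector background and DTNB suppresses it. Release that persists with DTNB should not be credited to transfer.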